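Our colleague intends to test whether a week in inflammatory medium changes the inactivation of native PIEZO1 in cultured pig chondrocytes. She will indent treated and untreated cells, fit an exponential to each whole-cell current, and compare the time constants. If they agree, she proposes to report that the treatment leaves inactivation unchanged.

A probe held still does not deliver a steady force, because cells relax. This probably explains why poking can overlook inactivation defects in mouse PIEZO1 wedge deletions in Neuro2a cells. For native chondrocyte channels, that is a reason to check, especially as findings vary between labs.

She should add pressure clamp for both groups, and compare the assays using cells expressing wild type and a known slow mutant too. Throughout, she should score time constant and fraction remaining at the same moment. We recommend reporting "unchanged" only if that control is detected and pressure-clamp decay and availability match untreated cells.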